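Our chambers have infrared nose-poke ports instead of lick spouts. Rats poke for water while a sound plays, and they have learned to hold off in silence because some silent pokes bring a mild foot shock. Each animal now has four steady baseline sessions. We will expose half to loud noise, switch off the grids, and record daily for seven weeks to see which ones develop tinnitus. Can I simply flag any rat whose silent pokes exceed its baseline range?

Suppression learned through shock fades when the shock stops. Even your controls could therefore cross their baseline cutoffs and look as though they have tinnitus.

Leave the grids on for both groups at each rat's training current. Punish no more than half of silent pokes, with at most ten shocks per session, and use that schedule from baseline onward. Tinnitus-like responding can survive such limited punishment while controls stay suppressed. The evidence is limited and comes from licking tasks, so verify each week that your unexposed rats remain within baseline.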